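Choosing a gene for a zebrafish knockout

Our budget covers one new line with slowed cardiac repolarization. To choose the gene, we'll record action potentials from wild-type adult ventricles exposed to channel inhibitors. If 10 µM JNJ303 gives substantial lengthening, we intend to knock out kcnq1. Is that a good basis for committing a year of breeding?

It could send you after the wrong gene. That dose extends zebrafish action potentials despite minimal block of expressed zebrafish Kv7.1/KCNE1. Another target is likely, although KCNE1-poor native channels remain possible.

Pretreat with 10 µM E4031 for 30 minutes, rebaseline, and add 100 µM chromanol 293B, with parallel single-drug hearts. Seek greater percentage APD80 prolongation under E4031 (suggestive by itself), late slowing (APD80 minus APD25), and block of expressed zebrafish channels. A negative result won't exclude IKs, but commit to kcnq1 on pharmacological grounds only if those three findings converge.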